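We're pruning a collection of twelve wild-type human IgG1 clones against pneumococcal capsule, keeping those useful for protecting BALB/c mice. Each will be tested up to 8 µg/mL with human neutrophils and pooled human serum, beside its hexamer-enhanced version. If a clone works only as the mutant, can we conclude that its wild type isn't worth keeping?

Best answer: You'd be rejecting reagents for one host on the strength of a test in another's serum. Where activity depends on cooperating with host proteins, failure with one species' set needn't carry over, and discarded candidates never get to prove it.

A wild-type IgG1 with next to no activity in human serum can opsonize in mouse serum and protect mice, the first probably explaining the second. How many clones behave this way is unknown, but you might throw out usable ones and credit the mutation with too much.

Put 2.5% BALB/c serum into the pruning screen, next to the human serum. You can keep your human neutrophils, which work at that concentration. Test every clone and mutant in both fresh and heat-inactivated mouse serum (56°C, 30 minutes). Retain for animal testing any wild type whose uptake exceeds an irrelevant IgG1 and falls with heating.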